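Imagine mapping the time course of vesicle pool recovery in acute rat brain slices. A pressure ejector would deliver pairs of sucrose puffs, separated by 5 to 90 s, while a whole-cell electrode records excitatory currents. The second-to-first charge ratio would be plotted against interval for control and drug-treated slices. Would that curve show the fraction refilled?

Current I crossing uncompensated pipette-to-cell resistance R loses voltage IR. With driving force V, a linear response therefore scales by 1 − IR/V.

This access resistance roughly doubles between sucrose pulses 40 s apart in cultured mouse hippocampal neurons lacking synaptotagmin-1, -7 or both. Should slices share that behaviour, the equation predicts understated recovery.

So cancel pipette capacitance and measure resistance before every puff, dividing a 5 mV step by its peak capacitive current. Compare resistance changes and IR between treatments, comparing raw curves only if both match. Unless IR/V is negligible throughout, label the curves approximate relative recovery.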